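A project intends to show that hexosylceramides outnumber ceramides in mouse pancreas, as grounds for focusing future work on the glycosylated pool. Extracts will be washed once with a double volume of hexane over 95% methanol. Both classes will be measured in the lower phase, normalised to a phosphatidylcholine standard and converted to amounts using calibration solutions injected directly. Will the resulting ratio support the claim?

As planned, it will not. At 5% water, ceramide signal is less than half that obtained with anhydrous methanol, while hexosylceramides and phosphatidylcholine stay mostly in methanol. The ratio is inflated, and directly injected calibrants cannot reveal this.

1. Add deuterated ceramide and a labelled hexosylceramide before extraction, because each class needs a standard that shares its losses.
2. Start with 2% water. This curbs triglyceride and cholesteryl ester carryover and reduces the ceramide penalty to about a quarter.
3. Partition aliquots of one extract at 0% and 2% water, measuring ceramide, its standard and triglyceride in both layers. Ceramide falling in methanol and rising in hexane identifies partition loss.
4. Confirm that the ceramide-to-standard ratio stays constant, since only then can the standard correct the loss. Do not apply a fixed factor, because the figures above are relative signals and not absolute recoveries.
5. If too much fat remains, first try larger volumes or repeated partitions, and redo the check, since losses may change.
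6. Use the least water that clears enough fat, and judge the claim from amounts calibrated against each class's own validated standard.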